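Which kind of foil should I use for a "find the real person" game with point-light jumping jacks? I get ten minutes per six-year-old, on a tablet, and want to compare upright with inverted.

Use a symmetrical spatial scramble: move each left and right pair of dots to new mirrored positions, keeping their motion, rhythm and the figure's overall size. Jumping jacks are so symmetrical and synchronised that ordinary position or phase scrambling lets children pick the tidy one either way up. Avoid just shifting whole limbs in time, too, since that foil can still look human and may hide the inversion effect.

Show person and foil side by side for about three seconds, both in the same orientation, and let the child tap. Aim for six practice trials, then 24 per orientation in short counterbalanced blocks, explaining that the person is sometimes upside down.

Pilot on five or six children, adjusting displacement until upright accuracy is around 80 to 85%. If both orientations are at ceiling, add masking dots. If they stay equal below ceiling, switch to walking, whose inversion effect is better established.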